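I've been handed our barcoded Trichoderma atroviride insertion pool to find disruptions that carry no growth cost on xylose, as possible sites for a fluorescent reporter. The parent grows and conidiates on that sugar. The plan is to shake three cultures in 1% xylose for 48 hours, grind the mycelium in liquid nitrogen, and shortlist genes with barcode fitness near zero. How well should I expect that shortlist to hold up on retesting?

A score of zero means that a lineage kept its share, but here the share is of a mass that grows without dividing into mixable parts. Where nothing reshuffles the descendants, a fortunate beginning can conceal a handicap, and an unfortunate one can mimic it.

These hyphae will extend and fuse, so chance among the germlings will probably shape my counts. I can't derive how much from that argument, but the working figure for this fungus in liquid is a replicate correlation of about 0.1. I should expect an unstable shortlist, with harmless sites rejected and some costly ones landing near zero by accident. Seeing xylose pathway mutants disappear wouldn't vouch for the remaining scores.

I'll run the pool from conidia to conidia on agar, where the corresponding figure is about 0.6. That comes from thin evidence and doesn't guarantee that I can resolve small costs, so I'll begin with a pilot. Fresh spores will provide the starting reference and inocula for 1% xylose and matched 1% glucose plates. After roughly 84 hours at 28 °C, I'll mix each replicate's new conidia and extract DNA. The glucose plates will distinguish general defects, including poor sporulation, from costs specific to xylose. I'll shortlist genes with several insertions near zero on both media, and test those mutants individually.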